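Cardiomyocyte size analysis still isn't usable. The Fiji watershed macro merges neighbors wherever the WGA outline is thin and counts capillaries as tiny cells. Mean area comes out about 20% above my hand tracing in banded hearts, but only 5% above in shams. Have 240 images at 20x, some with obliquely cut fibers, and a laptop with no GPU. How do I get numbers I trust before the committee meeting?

Switch to Cellpose, since merging probably explains the extra bias in banded hearts. It runs without a GPU.

1. Try the cyto3 model in Cellpose 3 on the WGA channel, using diameters from your tracings.
2. Exclude edge cells, capillaries (start below 50 µm²) and oblique profiles (aspect ratio above 2), checking that small sham myocytes survive.
3. Report minimum Feret diameter alongside area, because it tolerates oblique cuts.
4. Compare with hand tracing on five images per group. If the bias is small and similar in both, batch the rest overnight.

If that takes over a day to tune, trace 50 to 100 transversely cut cells per heart, blinded and selected with a grid. Either way, your n is the number of hearts.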